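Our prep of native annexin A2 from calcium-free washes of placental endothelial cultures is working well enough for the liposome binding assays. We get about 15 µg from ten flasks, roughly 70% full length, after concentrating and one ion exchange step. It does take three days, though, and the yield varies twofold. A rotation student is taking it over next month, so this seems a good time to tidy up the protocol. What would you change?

I'd change very little. The prep does its job, and twofold variation is ordinary for primary cultures. The best investment is to write down exactly what you do, then have the student run it once beside you and once alone.

Record passage, confluence, serum lot and cell number, and fix the wash volume, chelator concentration, time and temperature. Keep a sample of each stage, including the concentrator filtrate and column flow-through, so one gel can explain a poor yield. Mark the safe stopping points and include a picture of a good gel.

The one thing I'd work on is the clipped 30%. Annexin A2 readily loses its N-terminus, leaving a core that still binds phospholipid but differs in S100A10 binding and membrane bridging. If you don't already, chill the washes immediately, spin out cells and add protease inhibitors, including AEBSF and leupeptin. Comparing fresh wash with final product will show whether clipping happens during the prep.

If the fresh wash is already clipped, suspect plasmin and a chymotrypsin-like activity, probably from serum, acting in culture. Both leave roughly 33 kDa fragments, so blocking one may not be enough. If you need more intact protein, try 30 µM fresh chymostatin plus 0.66 µM α2-antiplasmin for the last 24 hours. Your cells may differ, so blot treated and untreated wells first, checking yield too, since blocking plasmin can increase loss into the medium.

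To save time, try loading half a batch directly onto the column, diluted to binding conditions, and drop the concentration step only if recovery matches. Store single-use aliquots at -80 °C, and reserve a good batch as the reference for each new prep's liposome binding, allowing for leftover chelator when setting free calcium. Recombinant protein from E. coli is worth considering only if you need milligrams or mutants.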